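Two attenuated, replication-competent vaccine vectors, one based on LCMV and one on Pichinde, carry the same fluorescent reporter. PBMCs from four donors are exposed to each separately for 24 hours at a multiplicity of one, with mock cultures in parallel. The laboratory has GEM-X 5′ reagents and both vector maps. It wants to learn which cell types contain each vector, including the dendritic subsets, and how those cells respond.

An RNA molecule appears in a count matrix only if it is copied into barcoded cDNA, sequenced and assigned to an annotated gene. The procedure follows from these requirements.

Copying starts from oligo-dT. Since arenavirus RNAs lack poly(A) tails, one might deduce that custom primers are required. The deduction fails because oligo-dT captures these RNAs anyway, perhaps at internal sites, although the mechanism is unproven. Under these conditions, expect around a third of monocytes to register. Therefore, leave the supplied primer unchanged.

Sequencing samples only some molecules from some cells. Aim for at least 30,000 reads per cell, and enrich HLA-DR-positive cells before loading because dendritic cells are scarce. Even then, 3,000 cells will supply only dozens per subset.

Assignment is where the signal would really be lost, since a human reference contains no vector genes. Append each vector's NP, GP, L, Z and reporter coding sequences as annotated genes, entering the shared reporter only once. Align every sample, including mocks.

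Call a cell positive when any vector gene is detected. Within each donor, vector and cell type, the positive fraction equals positive cells divided by total cells. Frequency can diverge from load, so also report depth-normalized NP expression among positives.

Droplets enclose free RNA as well as cells. Mocks should be negative, but they contain no ambient vector RNA to measure. Inspect empty droplets and lymphocytes from exposed samples too, and raise the threshold if their background is appreciable. Signal should concentrate in monocytes and dendritic cells.

With those labels, compare host expression among positive, exposed negative and mock cells of each type.

Finally, absolute sensitivity is unknown, so negatives may hide infections, while positives need not be productively infected. Turn to custom primers only if signal stays poor despite clear reporter fluorescence, and run a pilot before applying this to 3′ kits, non-replicating vectors or in vivo samples.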